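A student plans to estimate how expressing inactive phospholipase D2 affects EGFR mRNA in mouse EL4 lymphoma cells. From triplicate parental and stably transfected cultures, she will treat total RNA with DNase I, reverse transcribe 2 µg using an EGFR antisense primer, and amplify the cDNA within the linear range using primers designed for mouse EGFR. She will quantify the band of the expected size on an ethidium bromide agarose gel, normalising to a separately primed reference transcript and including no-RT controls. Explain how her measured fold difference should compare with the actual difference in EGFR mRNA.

Let's follow the signal from RNA to band. Within the linear range, the amount of product is proportional to the starting cDNA, and ethidium fluorescence is proportional to that product. Since we compare the same amplicon in both lines, priming efficiency, amplification efficiency and dye binding should cancel in the ratio. DNase treatment and the no-RT controls deal with genomic DNA, while the reference transcript corrects for RNA input. Priming the reference separately adds some tube-to-tube scatter, but no reason to favour either line.

We might wonder whether the band could come from a relative such as ErbB2, ErbB3 or ErbB4, since their kinase domains are similar. If an unchanged relative supplied half the parental signal, a true fourfold fall would look like only a 1.6-fold fall. To contribute that much, however, it would have to be reverse transcribed in an EGFR-primed reaction, amplify efficiently with both mouse EGFR primers, and give a product of the same size. Reverse transcription is somewhat permissive, but these genes differ enough at the nucleotide level that meeting all three conditions is unlikely with properly designed primers.

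We should also consider abundance, because lymphoid cells generally express little EGFR. That would matter if one band sank into the gel background, leaving us with only a bound on the fold change. However, 2 µg of RNA with gene-specific priming is a sensitive starting point, and working within the linear range already requires measurable, unsaturated bands.

So we expect her normalised fold difference to match the actual difference in direction and approximately in size, with no substantial systematic inflation or compression. If the transfectants contain half as much EGFR mRNA, she should measure a ratio near 0.5. Gel densitometry is semiquantitative, so as a rough guide, a twofold change should be visible, whereas a 20% change may not be.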